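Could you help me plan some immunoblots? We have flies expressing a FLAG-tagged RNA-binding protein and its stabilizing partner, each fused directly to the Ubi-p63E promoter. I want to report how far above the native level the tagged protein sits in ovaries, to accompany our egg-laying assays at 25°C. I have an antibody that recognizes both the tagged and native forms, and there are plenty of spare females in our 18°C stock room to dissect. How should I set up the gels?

Raise fresh females at 25°C for this measurement, because the stock room flies may not carry the dose your egg-laying flies had. A constitutive promoter sounds as though it should give a fixed level, and GAL4/UAS would lead you to expect less in the cold. Yet proteins driven directly by Ubi-p63E can be more abundant at 18°C. That is known only for MSL1 and MSL2 co-expressed at 86Fb, and the size is unsettled, so your construct needs its own test.

1. Rear the same genotype at 18°C and 25°C, with several independent cultures at each. Dissect ovaries from females of comparable maturity and feeding.
2. Include wild-type ovaries from both temperatures, and probe for your protein, its partner and a loading control. The partner is no guarantee of a steady level. If it rises in the cold, it may stabilize more of your protein.
3. Load a twofold dilution series on each gel, and quantify bands within its linear range.
4. For each pair of rearings, calculate R = (signal/loading control at 18°C) / (signal/loading control at 25°C). A confidence interval for mean log R that lies wholly above zero supports an increase in the cold.
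5. If you need the cause, measure transgene RNA, test an unrelated reporter with the same promoter and landing site, and repeat the blot without the partner transgene. The first blot cannot separate transcription from translation or stability.
6. Report the excess over wild type from the 25°C ovaries, using the copy number present in the egg-laying assay. State the rearing temperature beside the value.

If R proves close to one, the stock room females are a reasonable substitute for future abundance measurements. Until then, using them risks overstating how much protein produced your egg-laying phenotype.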